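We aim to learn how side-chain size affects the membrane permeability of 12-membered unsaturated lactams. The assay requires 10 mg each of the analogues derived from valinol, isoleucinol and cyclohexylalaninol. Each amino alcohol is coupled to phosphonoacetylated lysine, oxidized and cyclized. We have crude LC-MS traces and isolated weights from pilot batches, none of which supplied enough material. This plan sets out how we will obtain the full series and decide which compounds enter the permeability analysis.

A permeability value exists only for an analogue whose ring closes. With two secondary amides, closure is modest and varies with the side chain, so dropping difficult compounds would bias the very trend we want to measure.

We will rebuild every precursor with 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen. The central amide looks like the natural place to induce folding, but Dmb there can abolish closure, probably by shielding the neighboring aldehyde.

Nα-Cbz-lysine will be treated with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight. Phosphonoacetylation then gives one common intermediate for coupling and oxidation. Each aldehyde will be fed over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, to about 5 mM, and left overnight. Because the known scope is narrow, each closure will be piloted first.

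Four hours in 9:1 TFA/thioanisole at 50 °C will remove Dmb and Cbz. Only fully deprotected samples with the monomer mass and a vinyl coupling near 15 Hz will enter the analysis.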